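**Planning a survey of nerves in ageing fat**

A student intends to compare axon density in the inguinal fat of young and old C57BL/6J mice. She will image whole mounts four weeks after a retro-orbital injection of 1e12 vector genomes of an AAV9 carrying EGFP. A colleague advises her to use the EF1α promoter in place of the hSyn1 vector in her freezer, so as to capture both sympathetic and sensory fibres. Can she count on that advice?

Yes, as far as reaching both classes goes. At this dose and by this route, AAV9-EF1α-EGFP labels axons positive for tyrosine hydroxylase (TH) and axons positive for CGRP throughout the depot. It does not necessarily label every axon, and it produces more non-neuronal background than hSyn1. That cost is worth paying when hSyn1 misses these classes, as it can, because a density drawn from a few unrepresentative fibres says little about ageing. Staining with anti-GFP does not restore the missing ones.

Experience with hSyn1 varies from one laboratory to another, however, so her stock deserves a test. She should inject pilot mice with it, include a saline control for autofluorescence, and co-stain the pads for GFP, TH and CGRP. If the reporter covers both classes, she can keep hSyn1 and its cleaner background. If it does not, she should repeat the pilot with EF1α, matching capsid, reporter, dose and route. Failure of both would send her to the injection, titre and capsid, while coverage with EF1α alone means running the survey with EF1α.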